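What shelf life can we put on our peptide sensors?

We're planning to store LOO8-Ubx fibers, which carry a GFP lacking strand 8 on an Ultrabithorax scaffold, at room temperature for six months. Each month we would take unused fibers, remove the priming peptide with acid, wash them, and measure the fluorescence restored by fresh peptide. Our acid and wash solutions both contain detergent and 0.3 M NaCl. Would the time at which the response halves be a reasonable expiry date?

Your 0.3 M NaCl would make even new fibers look expired. At that concentration they don't recover, detergent notwithstanding. Put 1.0–1.25 M NaCl in a 10-minute glycine strip at pH 2.0 and three 10-minute phosphate washes at pH 8.0. Stay clear of 1.5 M, where background rivals signal. Rebind with 120 µM peptide in phosphate containing 0.5 M NaCl overnight at 25°C, always beside no-peptide fibers. Confirm a clear response on day zero, then base your expiry date on the halving of the signal above that control.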